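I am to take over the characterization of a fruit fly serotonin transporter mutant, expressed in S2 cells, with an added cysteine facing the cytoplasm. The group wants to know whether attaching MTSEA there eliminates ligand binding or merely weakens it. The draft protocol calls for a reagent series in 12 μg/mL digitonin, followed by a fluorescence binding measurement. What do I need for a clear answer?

I need to tell weakened binding apart from unmodified transporter, and one curve cannot do that. With rat SERT Cys277 in HeLa cells, a digitonin dose like ours leaves about half the binding even at 5 mM MTSEA, because permeabilization is incomplete. There, 25 μg/mL gives complete inhibition. My transporter and cells differ, so that is my reason to check the dose.

I will run MTSEA from 1 μM to 5 mM at 12, 25 and 40 μg/mL digitonin, for five minutes at 22 °C, and wash before adding ligand. Uptake is a poor readout in permeabilized cells, so I will measure membrane fluorescence, exclude intracellular signal and subtract inhibitor-defined background. Each dose gets its own MTSEA-free reference and the parent construct lacking the cysteine.

If inhibition deepens with detergent, access was limiting. I will adopt the lowest dose that gives maximal inhibition while preserving specific binding, and I will report merely weakened binding only if inhibition levels off with both more detergent and more MTSEA.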